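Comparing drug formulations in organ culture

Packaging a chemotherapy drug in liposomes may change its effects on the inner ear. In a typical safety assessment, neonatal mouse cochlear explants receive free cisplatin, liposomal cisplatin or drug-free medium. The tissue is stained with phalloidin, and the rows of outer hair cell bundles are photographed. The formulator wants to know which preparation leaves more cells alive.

These images arise because phalloidin binds actin in the bundle, whether or not a cell remains below. Cisplatin can decapitate several percent of hair cells, making a formulation look safer than it is. Gentamicin does this less often, so bundle counts can suffice for that drug.

For cisplatin formulations, also label cell bodies for myosin VIIa and examine consecutive optical sections beneath each bundle. Accept only bundles connected to a body, in controls too. Compare formulations at matched positions using 100 × mean treated intact count / mean control intact count.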